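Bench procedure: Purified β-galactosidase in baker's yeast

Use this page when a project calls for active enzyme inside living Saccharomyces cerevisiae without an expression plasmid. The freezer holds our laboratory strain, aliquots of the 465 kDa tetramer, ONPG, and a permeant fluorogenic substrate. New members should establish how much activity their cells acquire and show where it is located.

1. Harvest YPD cultures below OD600 1, because growth phase affects uptake.
2. Skip spheroplasting. Despite the enzyme's size, Xfect peptide delivers similar activity to walled cells, which tolerate handling better.
3. Wash into 10 mM MES, pH 6.0, without salt, at 4 × 10⁷ cells per mL. Buffer deserves the most attention. This recipe was optimized in *Candida utilis*, so compare it with PBS at early and mid-log phase, checking free enzyme in both buffers.
4. Let 4–5 µg of enzyme bind Xfect for 30 minutes at room temperature, then give cells 60 minutes with it at 30°C. Omit peptide from one tube to reveal background.
5. Rinse in PBS. Because cargo clings outside, treat half with 1% trypsin for five minutes at 37°C, then wash and lyse. Report ONPG activity as OD420/(minutes × assay mL × OD600) against standards.
6. Briefly expose the remainder to 50 mM citrate, pH 4.0, to inactivate surface enzyme. Return immediately to PBS and image with fluorogenic substrate. Persistent interior signal supports entry, although it cannot establish endosomal escape.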